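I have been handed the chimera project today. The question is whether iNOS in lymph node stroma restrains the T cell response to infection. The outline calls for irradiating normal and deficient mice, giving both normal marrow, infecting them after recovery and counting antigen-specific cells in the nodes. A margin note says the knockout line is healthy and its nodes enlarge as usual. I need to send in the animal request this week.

What would a low count tell me? The cells might have divided less, or fewer might have arrived. Inflamed nodes gather precursors by trapping passing lymphocytes, and iNOS-deficient hosts can lose that ability after irradiation. I could remove a brake on division and still find fewer cells. The margin note cannot reassure me, because it describes intact animals.

So my request needs uninfected mice for each chimera type, plus unirradiated mice of both genotypes, with and without infection. I will take identical node sets, at a time piloted to precede effector exit.

Before opening the specific counts, I will work out each group's swelling as infected over uninfected geometric mean cell number, for all cells and for bystanders. The group-by-infection interaction on log counts, with its interval, will compare them. The defect is thinly documented, so I may not find it.

If swelling matches, I can read expansion and see whether it agrees with the intact mice. If only my deficient hosts stay near one, I will write "unresolved" and propose deleting the gene in stroma without irradiation.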